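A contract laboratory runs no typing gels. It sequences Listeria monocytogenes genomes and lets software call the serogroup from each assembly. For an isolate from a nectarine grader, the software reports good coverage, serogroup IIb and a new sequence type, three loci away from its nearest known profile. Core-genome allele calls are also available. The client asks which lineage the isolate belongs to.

Place this isolate by phylogeny before naming its lineage.

**1. How is that done?**
Build a neighbor-joining tree from core-genome allele differences, including references from all four lineages. Assign the lineage it clearly groups with, and list the serogroup separately.

**2. Why is the software's IIb call insufficient?**
Like bench PCR, it detects ORF2819, which some lineage III strains really possess. Deeper coverage cannot change that.

**3. Does the new type establish lineage III?**
No. That lineage can be common in packinghouses, so novelty warrants checking, but most IIb isolates are lineage I.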